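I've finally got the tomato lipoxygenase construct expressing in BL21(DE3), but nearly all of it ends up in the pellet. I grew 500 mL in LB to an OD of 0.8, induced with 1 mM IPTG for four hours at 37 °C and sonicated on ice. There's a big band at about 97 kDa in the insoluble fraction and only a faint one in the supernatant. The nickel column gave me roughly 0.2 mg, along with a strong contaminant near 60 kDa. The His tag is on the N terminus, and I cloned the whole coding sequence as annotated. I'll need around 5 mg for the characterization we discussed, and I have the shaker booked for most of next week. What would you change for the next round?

I'd lower the induction temperature first, since a 97 kDa lipoxygenase made quickly at 37 °C often aggregates. Grow to an OD of about 0.6, cool the flasks to 16 °C, add 0.1 mM IPTG and leave them for 18 to 24 hours.

Before you start, run the sequence through TargetP and align it with soybean LOX-1. Some tomato isoforms, including TomloxC and TomloxD, carry a chloroplast transit peptide, which E. coli won't remove and which can spoil solubility. Your band size fits a cytosolic form, but a gel can't settle that. If there is one, reclone without it. Keep the tag at the N terminus, because the C-terminal residue helps bind the iron.

Early in the week, compare 50 mL cultures at 16 and 20 °C with 0.05 and 0.2 mM IPTG. Judge them by soluble activity on linoleic acid against an uninduced or empty-vector control, as well as by gel. Then grow 2 to 4 L of the winner in TB. Your present yield would take over 12 L, so a three- to sixfold gain gets you there.

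The 60 kDa contaminant is probably GroEL clinging to misfolded protein, and it should fall as folding improves. Lyse in 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol and 10 mM imidazole, and wash with 20 to 40 mM imidazole, using only about 1 mL of resin. If it persists, add a wash with 5 mM ATP, 10 mM magnesium chloride and 50 mM KCl, then polish by anion exchange. If the band lights up on an anti-His blot, it's more likely a fragment, so add protease inhibitors and try a Rosetta strain for rare codons.

If cold induction isn't enough, move to an MBP or SUMO fusion, or coexpress GroEL and GroES. I'd leave refolding until last, as recovering active, iron-loaded enzyme is difficult.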